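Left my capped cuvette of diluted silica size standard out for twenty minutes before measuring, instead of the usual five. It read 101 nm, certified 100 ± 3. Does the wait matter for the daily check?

No, the wait doesn't matter here. Your 101 nm is within the certified 100 ± 3 nm, so the check passes. Silica of that size barely settles in twenty minutes, the cap limits evaporation and dust, and the extra time just lets the temperature equilibrate.

Record the result, note the twenty minutes if your log asks for timing, and carry on with your samples.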